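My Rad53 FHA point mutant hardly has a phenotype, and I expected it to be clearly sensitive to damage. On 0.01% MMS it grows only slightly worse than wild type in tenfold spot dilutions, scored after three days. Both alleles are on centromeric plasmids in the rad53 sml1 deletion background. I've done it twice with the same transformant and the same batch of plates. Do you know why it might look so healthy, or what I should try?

My best bet is that the mild phenotype is real. Rad53's two FHA domains partly cover for each other, so losing one leaves considerable checkpoint function. Your assay is also gentle, since 0.01% MMS is a low dose and three days lets slower strains catch up.

Next, spot three fresh transformants in fivefold dilutions on 0.01, 0.02 and 0.03% MMS and on 50, 100 and 200 mM hydroxyurea, photographing on days two and three. Include wild type and empty vector, then read the results this way:

- If the mutant separates from wild type only at higher doses, it's a partial defect. Mutating both domains (R70A and R605A are the standard alleles) should give much stronger sensitivity.
- If the empty-vector strain grows well on MMS, the plates are weak. MMS decays, so add it to agar cooled to about 55 degrees and use the plates within a day.
- If fresh transformants are more sensitive than the original, it probably carried a suppressor, extra plasmid copies or the wrong plasmid. Sequence the construct and compare Rad53 levels.

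If it still looks healthy, check that your substitution hits a phosphopeptide-binding residue, and blot for the Rad53 mobility shift after an hour in 0.03% MMS. That can reveal an activation defect that growth misses. For small differences, integrate the allele to remove copy-number variation.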